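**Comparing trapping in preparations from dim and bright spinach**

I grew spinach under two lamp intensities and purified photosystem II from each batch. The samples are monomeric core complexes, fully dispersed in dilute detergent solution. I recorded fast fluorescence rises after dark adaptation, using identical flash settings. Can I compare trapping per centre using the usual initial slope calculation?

**Best answer**

Yes. Calculate TR/RC = M0/VJ, the normalised initial slope divided by the relative variable fluorescence at 2 ms, and compare your replicate preparations.

That calculation can mislead in leaves or intact membranes, where closed centres hand excitation to open neighbours. Growth light can alter this sharing, so trapping is underestimated more in one group than in the other.

Your cores, however, are separate monomers in dilute solution and have no neighbours to pass excitation to. The assumption of independent units holds for both batches, so no connectivity correction is needed.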